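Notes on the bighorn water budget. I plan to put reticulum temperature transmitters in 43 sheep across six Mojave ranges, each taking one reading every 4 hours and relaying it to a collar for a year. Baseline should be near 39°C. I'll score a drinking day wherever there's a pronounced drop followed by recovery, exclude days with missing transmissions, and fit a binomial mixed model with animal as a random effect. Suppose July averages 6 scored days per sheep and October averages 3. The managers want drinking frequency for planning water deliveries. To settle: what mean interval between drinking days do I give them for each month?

The 4-hour gap between readings is longer than the signal. Drinking cools the reticulum within minutes, but the drop stays pronounced for only roughly 1 to 2 hours. A single drink therefore has perhaps a 25 to 50% chance of being detected, and bighorn often take all their water in one short visit. Excluding days with missing transmissions won't help, and the mixed model will only estimate the probability of drinking and being detected.

Simple division gives 31/6, or 5.2 days, for July and 31/3, or 10.3 days, for October. At those rough detection rates, the true intervals could be about 1.3 to 2.6 days and 2.6 to 5.2 days. Even the twofold seasonal contrast is uncertain, since drink volume and water temperature affect how long dips last.

I can give managers 5 and 10 days only as upper bounds, and deliveries based on them could leave sheep short. Before deployment, I'll switch to logging every 5 to 15 minutes, or do so in a subset and thin those records to measure detection in each month.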